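An unchanged initial growth rate tempts one to call an additive harmless to bacteria. Yet heat output from the culture may reveal a strongly affected later phase, and even within one phase, a higher maximal rate can offset poorer apparent nutrient affinity. Each phase and parameter needs its own comparison.

An unchanged Western blot can deceive too. If a drug turns a protein bearing two phosphates into one bearing a single phosphate, an antibody that binds both reports little change. Mass spectrometry separates the forms. In both cases, one number stands for components that behave differently.

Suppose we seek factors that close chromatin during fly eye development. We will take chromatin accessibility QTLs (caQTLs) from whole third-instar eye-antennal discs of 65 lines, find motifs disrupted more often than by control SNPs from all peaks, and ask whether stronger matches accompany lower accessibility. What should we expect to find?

The single number is now tissue-wide enrichment, and cell types replace the phases or phosphorylated forms. No cancellation is needed here. A repressor working in one cell type affects few peaks, and unrelated variants elsewhere dilute its signal. Expect mainly broad factors, and possibly the false impression that no repressor matters.

Separate the components by testing within each cell type's accessible regions, taken from an independent single-cell ATAC atlas of matching tissue and stage. Draw both caQTLs and non-associated controls from each set, apply Fisher's exact test, and correct across motifs and sets. For each hit, subtract the less accessible allele's motif score from the more accessible allele's, and sum over that set's caQTLs. A negative total links the motif to closing.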